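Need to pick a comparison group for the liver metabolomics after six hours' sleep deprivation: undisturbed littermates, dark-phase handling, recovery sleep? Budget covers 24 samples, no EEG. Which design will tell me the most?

Use undisturbed littermates killed at the same time of day, twelve against twelve, with food removed from both groups for the six hours. Mice kept awake may eat when they would normally be sleeping, and the liver responds so strongly to feeding that you could otherwise end up measuring a meal. Two well-filled groups also give you a better chance of surviving correction across hundreds of metabolites.

Equal intake doesn't guarantee equal energy balance, though, since staying awake costs energy and deprived mice can lose weight even with chow. Feeding responses vary between labs, so first pilot both groups with chow, measuring intake and comparing final weights with the same hour on two baseline days. If deprived mice lose weight, switch to three groups of eight: undisturbed with chow, deprived with chow, and undisturbed but fasted to a similar loss. Changes separating deprived mice from both are your best sleep-loss candidates.

Start at lights-on, leave water available, and keep the deprived mice awake with novel objects and gentle handling. Use one sex and a narrow age range, split litters between treatments, and use several cages per group. Spread the work over three or four balanced mornings. You can manage without EEG if you watch the deprived mice continuously and video the controls, which hunger can keep awake, counting 40 seconds or more of immobility as sleep.

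The alternatives suit narrower questions:

- Recovery sleep is useful if reversibility is the point, though rebound feeding can confound it. Allow about three hours and include its own time-matched control, which makes four groups of six and limits you to large effects.

- Dark-phase handling helps if you need to separate handling from sleep loss, but it falls at a different circadian and feeding phase and still costs some sleep. It also needs its own control, so I'd save it for a follow-up.

- Deprived and undisturbed mice, each with and without food, at six per group, would be best if you want to know how much of the effect comes from eating.

Collection matters as much as design. Alternate groups, finish within about 45 minutes, and use the same rapid killing method throughout, ideally cervical dislocation if approved, since carbon dioxide and anesthetics shift liver metabolites. Freeze-clamp the same lobe in liquid nitrogen within 30 seconds or so. Ask the facility to randomize run order and include pooled quality controls.

Save plasma for corticosterone to gauge stress, and bank spare liver so that you can confirm hits with cheap targeted assays.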